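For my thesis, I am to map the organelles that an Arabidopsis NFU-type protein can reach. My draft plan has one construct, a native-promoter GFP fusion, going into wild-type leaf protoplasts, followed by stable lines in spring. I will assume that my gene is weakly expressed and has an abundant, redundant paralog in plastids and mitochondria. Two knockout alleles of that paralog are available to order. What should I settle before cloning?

My draft could miss a whole compartment. Native-promoter BOLA1-GFP appears only in plastids in wild-type leaf protoplasts, however saturated they are, but labels mitochondria too when BOLA4 is knocked out. I need to check whether my pair does likewise, so ordering the knockouts comes first.

I will transfect the native-promoter fusion into wild-type and knockout protoplasts on the same day. A UBIQUITIN10-driven fusion in wild type will be my second test. The tagged paralog will show whether I can detect both organelles, and dye-only cells will set my background threshold.

After 24 hours, I will stain with 200 nM MitoTracker Orange for 3 minutes and wash twice. I will expose for the faint compartment and keep settings identical between genotypes. Then I will judge overlap in single confocal sections and record the fraction of positive cells.

If wild type already shows both organelles with the native promoter, I have my answer. If a compartment appears in the knockout but not wild type, I will use the second allele or add back the untagged paralog to confirm the dependence. I will also measure my gene's transcript in the knockout. If it rises, I must report induction as a possible contributor.

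For any location revealed by either intervention, I will examine purified wild-type organelles, checking for cross-contamination. If the protein is there, I can call the location normal. If I cannot detect it, I will claim only that the protein reaches it under the revealing condition. If no condition labels an organelle, I will write "not detected."

Stable lines can wait for these results. In wild-type seedlings, native-promoter BOLA1-GFP is invisible altogether, and even a strong promoter combined with the knockout labels only a few mitochondria.

I will clone all three fusions, start with protoplasts, and give my thesis table a column for the condition behind each location.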